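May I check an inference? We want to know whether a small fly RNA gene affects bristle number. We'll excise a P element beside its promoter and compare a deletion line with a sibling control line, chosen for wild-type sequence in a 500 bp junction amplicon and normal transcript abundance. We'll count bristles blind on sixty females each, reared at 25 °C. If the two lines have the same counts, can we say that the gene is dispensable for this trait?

Equal counts are informative only if one line has a working gene. Your control goes through the same chromosome breakage as your mutant, and is then declared intact from the sequence closest to the break. Because repair probably can introduce changes farther out, that kind of selection may let damaged chromosomes through.

If yours has a small lesion in a functional part of the RNA, you'd be comparing two mutants. The difference would shrink or vanish, and you'd report no role for a gene that has one. Measuring abundance doesn't protect you, as a faulty RNA can be made in normal amounts.

The specific hazard is that P excisions lacking any remnant can carry indels of a handful of bases 1–2 kb from the insertion point. Examples are few, so I can't give you odds.

Before counting, prepare DNA from control homozygotes, the parental insertion stock and the background strain. Cover the whole transcript and promoter with overlapping amplicons, taking in 2 kb or more on each side, and sequence the lot, including bands that run at the expected size. The parent tells you which departures from the genome assembly were there already. Anything peculiar to the control deserves an independent PCR, even though it's non-coding. If it's confirmed, replace that line with an excision that matches the parental chromosome throughout the window.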